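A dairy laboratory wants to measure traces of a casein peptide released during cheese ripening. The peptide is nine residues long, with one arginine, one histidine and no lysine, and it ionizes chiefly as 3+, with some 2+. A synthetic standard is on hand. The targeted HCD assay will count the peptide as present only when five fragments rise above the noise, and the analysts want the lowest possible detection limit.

Subtract the number of Arg, Lys and His residues from the charge, and if anything remains, search far below the default normalized collision energy of 30. Here, 3 − 2 = 1.

Basic side chains hold protons, so the remaining one is presumably free to promote cleavage at various backbone bonds. Several fragments can therefore become abundant at low energy, while further energy breaks the long ones again.

Detection depends on S(E), the absolute intensity of the fifth strongest fragment at energy E. Because formation starts early and destruction follows, S can peak in the mid-teens and be falling by the low twenties. The 2+ ion lacks the spare proton and may peak some ten units higher. Both estimates need checking for each peptide and instrument.

To obtain S, infuse the standard and average five randomly ordered scans at each even energy from 4 to 42. Rank fragments of at least three residues, omitting precursor-derived ions. Choose the maximum of S, confirming lower values on both sides. The gain is S(optimum)/S(30).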